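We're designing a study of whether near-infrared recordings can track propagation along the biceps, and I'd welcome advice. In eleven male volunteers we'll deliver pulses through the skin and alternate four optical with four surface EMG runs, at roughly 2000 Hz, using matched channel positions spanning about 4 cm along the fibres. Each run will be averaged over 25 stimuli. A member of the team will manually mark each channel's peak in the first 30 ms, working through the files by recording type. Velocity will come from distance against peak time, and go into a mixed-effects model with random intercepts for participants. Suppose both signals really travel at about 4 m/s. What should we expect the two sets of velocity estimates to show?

The size of the delay works in your favour. At 4 m/s, a wave takes 10 ms to cross 4 cm, which is about 20 samples at 2000 Hz. Rounding each peak to the nearest half millisecond will add only a few percent of error to a slope fitted across the channels.

Manual marking deserves thought, since the observer will know the recording type and might follow a consistent habit with each. However, marking every optical peak slightly early or late changes the intercept and leaves velocity untouched. To shift the estimate by 20 to 25%, the error would have to grow systematically along the array by about 2 ms, or four samples. That is unlikely for identifiable peaks in averaged traces. Broader or noisier optical peaks will more probably add scatter, and marking by eye is very unlikely to hide a real 10 ms progression.

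Geometry is the other consideration. Action potentials travel in both directions from where they start, so channels straddling that point would give a V-shaped plot of latency against position and a misleading single slope. Your EMG will show this plainly, and a 4 cm span can fit on one side of the biceps innervation zone. Each optical channel also averages over a volume of tissue, but similar blurring at each position mainly broadens the peaks while preserving their spacing. Alternating the runs should spread any drift in temperature or fatigue across both methods.

You should expect both sets of estimates to centre near 4 m/s, with the optical values probably more scattered and little or no systematic difference in the mixed model. A constant lag between the optical and electrical peaks would not change that. Report the difference with its confidence interval, since that will show how closely the methods agree.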